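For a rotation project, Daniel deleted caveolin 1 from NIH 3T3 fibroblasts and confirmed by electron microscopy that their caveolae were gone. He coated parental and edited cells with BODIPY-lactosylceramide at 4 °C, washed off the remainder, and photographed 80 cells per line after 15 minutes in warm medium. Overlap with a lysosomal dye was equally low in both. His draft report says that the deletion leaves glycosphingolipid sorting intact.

**Why is his claim premature?**

Faster routes probably swamp the slow caveolar contribution at 15 minutes. Missorting surfaces after prolonged lipid oversupply.

**Which experiment would test it?**

He should supply 5 µM albumin-bound probe continuously for 3 hours at 37 °C, wash, chase for 1 hour, and remeasure lysosomal overlap, expecting more in edited cells.

**Is the original assay still useful?**

Yes, agreement there argues against unequal labeling or early trafficking as explanations. Because findings vary among laboratories, he should run both schedules together to check that his lines behave this way.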